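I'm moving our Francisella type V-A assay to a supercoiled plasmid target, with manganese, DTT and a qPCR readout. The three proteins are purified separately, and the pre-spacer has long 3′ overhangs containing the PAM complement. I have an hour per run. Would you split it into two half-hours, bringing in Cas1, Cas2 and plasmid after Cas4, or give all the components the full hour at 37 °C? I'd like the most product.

A shared hour sounds like more time for every enzyme, but that holds only if they work independently. Where one prepares the substrate for another, the recipient may stall the preparation, perhaps through contact with the enzyme or by covering the DNA. Extra time then buys little.

For you, that would mean Cas1 waiting for ends that it stops Cas4 from making. A weak signal could easily be blamed on the plasmid or the primers.

I would split the hour. With magnesium and a hairpin target at 18–30 °C, separately purified Cas1 shuts Cas4's nuclease off, and mixing everything gives no detectable integration. Your conditions are untested, so the same block is only a suspicion, but don't count on manganese, warmth or supercoiling to lift it.

Begin with about 5 µM Cas4 and the pre-spacer for 30 minutes at 18 °C. Check dose and time on a gel in your new buffer, because free Cas4 can consume the substrate. Then add 1 µM Cas1, 5–10 µM Cas2 and plasmid for 30 minutes at 30 °C. On the first run, include simultaneous and no-Cas4 tubes. If the block carries over, the staged tube should clearly exceed both.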